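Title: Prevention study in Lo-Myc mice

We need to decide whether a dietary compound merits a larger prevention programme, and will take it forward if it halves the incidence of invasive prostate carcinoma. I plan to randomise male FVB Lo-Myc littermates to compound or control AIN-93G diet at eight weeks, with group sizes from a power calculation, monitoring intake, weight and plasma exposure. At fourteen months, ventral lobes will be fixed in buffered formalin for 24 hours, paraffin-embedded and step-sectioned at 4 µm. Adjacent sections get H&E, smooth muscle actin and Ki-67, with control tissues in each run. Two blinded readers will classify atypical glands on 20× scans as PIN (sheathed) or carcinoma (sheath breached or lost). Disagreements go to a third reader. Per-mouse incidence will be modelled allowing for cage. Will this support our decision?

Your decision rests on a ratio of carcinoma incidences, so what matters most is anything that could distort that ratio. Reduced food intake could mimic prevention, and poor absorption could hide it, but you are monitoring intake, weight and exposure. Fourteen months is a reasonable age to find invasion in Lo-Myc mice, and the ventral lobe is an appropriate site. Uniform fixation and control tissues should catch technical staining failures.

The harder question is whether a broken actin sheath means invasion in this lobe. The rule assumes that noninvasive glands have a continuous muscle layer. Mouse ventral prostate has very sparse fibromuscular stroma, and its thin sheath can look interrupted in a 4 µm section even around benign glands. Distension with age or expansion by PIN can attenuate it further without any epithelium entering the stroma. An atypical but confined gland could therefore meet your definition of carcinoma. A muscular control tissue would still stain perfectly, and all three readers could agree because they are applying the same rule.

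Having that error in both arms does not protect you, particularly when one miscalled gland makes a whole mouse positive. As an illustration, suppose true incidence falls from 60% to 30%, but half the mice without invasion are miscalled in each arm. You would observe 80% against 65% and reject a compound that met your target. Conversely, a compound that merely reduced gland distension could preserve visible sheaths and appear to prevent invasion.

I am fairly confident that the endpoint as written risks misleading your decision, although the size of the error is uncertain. For which lesions would the rule fail, and what would separate them? It should do reasonably well on simple PIN with a visible sheath, and on large tumours running into fat. The difficulty lies between those, where a crowded gland bulging outwards can resemble early invasion even on H&E. Basal cells offer a second boundary, but whether they outlast the muscle cannot be worked out from principles. Limited experimental evidence from these mice indicates that cribriform PIN often loses nearly all its sheath while usually keeping some basal cells. Microinvasion appears at around twelve months in FVB Lo-Myc ventral lobes, and complete basal loss is much less common than apparent budding, so your fourteen-month animals are likely to carry many ambiguous lesions. This knowledge is descriptive and may not transfer to other drivers or strains, but it applies to yours.

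Add p63 on an adjacent 4 µm section at each level, checking that benign glands stain. Positive basal cells around unsheathed glands will reveal the overcall directly. Then base your decision on unequivocal carcinoma, defined as infiltration of stroma or fat with complete basal cell loss confirmed on a second level. Confined glands with basal cells remain PIN however thin their sheath, and small buds into stroma are reported separately as apparent microinvasion.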